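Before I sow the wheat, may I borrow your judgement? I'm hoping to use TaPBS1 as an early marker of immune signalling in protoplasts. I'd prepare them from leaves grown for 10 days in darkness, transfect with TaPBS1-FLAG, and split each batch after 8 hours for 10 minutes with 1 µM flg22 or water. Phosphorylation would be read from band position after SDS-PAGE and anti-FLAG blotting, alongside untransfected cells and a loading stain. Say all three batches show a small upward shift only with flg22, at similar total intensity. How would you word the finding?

Let's imagine that we reported this and it later proved wrong, with every control looking fine. The untransfected lane tells us the band is TaPBS1-FLAG, the stain covers loading, and the split batches cover the stress of making protoplasts. What none of them sees is the chemistry behind the shift, so that is where we would look.

Could something other than phosphate slow the band? A single ubiquitin adds about 8.5 kDa, which should give a distinctly separate band rather than a small step. Cleavage would normally move it down, and similar total intensity argues against appreciable loss. A change in lipid modification or redox state is conceivable, but it would have to happen within ten minutes, depend on flg22 and survive sample preparation. Against that, PBS1 belongs to a kinase family whose members, including BIK1, are phosphorylated within minutes of flagellin perception and shift in just this way. Phosphorylation is much the likeliest explanation.

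We might also wonder whether protoplasts from dark-grown leaves are too stressed or unresponsive to signal. That would mostly give us no shift, or a shift in both halves. A shift only with flg22 in all three batches answers that worry for this preparation.

So we go ahead and sow, and we word the finding like this: “In protoplasts from etiolated wheat leaves, treatment with 1 µM flg22 for 10 minutes induced a small decrease in the electrophoretic mobility of TaPBS1-FLAG in three independent preparations, consistent with phosphorylation, without an evident change in abundance.” That supports using the shift as an early marker of the flg22 response in this system. If we later want to say “is phosphorylated” outright, we show that lambda phosphatase collapses the shift and that phosphatase inhibitors prevent the collapse, but the marker is useful without that step.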